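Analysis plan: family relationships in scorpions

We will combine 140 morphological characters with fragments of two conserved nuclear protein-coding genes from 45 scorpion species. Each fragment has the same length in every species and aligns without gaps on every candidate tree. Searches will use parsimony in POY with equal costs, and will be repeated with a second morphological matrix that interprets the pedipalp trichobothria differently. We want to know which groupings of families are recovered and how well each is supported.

The choice of morphological matrix can affect the sequence alignment when length-variable ribosomal RNA is aligned during the tree search. In arachnids, exchanging matrices in such an analysis can alter the implied alignment and remove a clade that the molecules support. That is the reason for fixing structurally aligned rRNA sites beforehand.

Our fragments, however, are equal in length and need no gaps on any candidate tree. Every nucleotide stays in its column whichever matrix accompanies it, so fixing sites would change nothing.

We will therefore run the ordinary combined search, with morphology at a weight of one, once for each matrix. We will also analyze genes and morphology separately to show where they disagree. Any difference between the two combined trees will reflect the morphological coding acting against the same molecular characters. We will report the strict consensus and Bremer support for each search, and describe groupings that depend on the trichobothrial interpretation as unsettled.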